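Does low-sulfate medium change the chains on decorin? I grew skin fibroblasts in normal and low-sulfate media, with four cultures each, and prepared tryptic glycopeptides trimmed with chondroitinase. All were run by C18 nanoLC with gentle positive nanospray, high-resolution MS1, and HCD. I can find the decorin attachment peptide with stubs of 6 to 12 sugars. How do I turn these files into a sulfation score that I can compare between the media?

Build the score from intact MS1 precursors. It is tempting to dismiss positive-mode data as already desulfated, but loss during gentle ionization appears limited. HCD is where sulfate comes off extensively, so a fragment-based score could hide your effect.

Confirm the peptide with HCD, then calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568. M is the neutral monoisotopic precursor mass, corrected for adducts and other modifications, and k counts disaccharides beyond six sugars. Require an integer composition within 10 ppm. A fragment at peptide plus 212.0086 Da reveals phosphoxylose, whose phosphate must be excluded from the count.

For each culture and chain length, average s weighted by precursor peak area. Compare these averages between media as relative scores for the region near the linker, since glycoforms may ionize differently.

Support for limited source loss comes from one setup, so verify yours. Control decorin should carry roughly one sulfate per GalNAc. Also overlay traces 79.9568 Da apart. If lighter species exactly follow heavier ones, treat the counts as minimums and soften the source before comparing.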